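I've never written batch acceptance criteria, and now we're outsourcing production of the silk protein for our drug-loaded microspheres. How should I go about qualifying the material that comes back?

Base the criteria on in-house batches that made good spheres, and test both the protein and its performance. Ideally, measure three or more to learn the normal variation. These are starting limits for research use:

1. Confirm identity by intact mass, within the instrument's tolerance, because silks often run oddly on gels.
2. Require at least 95% purity by HPLC or SDS-PAGE, with no new truncation bands.
3. Measure protein content by A280 or amino acid analysis, since powder weight includes water and salt.
4. Require at least 90% of your reference's soluble recovery after dissolving, dialysing and spinning.
5. Limit endotoxin, starting below 1 EU/mg for sensitive cell work, and agree limits for bioburden and process residues.
6. Make spheres alongside your reference, aiming for size, yield and loading within about 15%, with comparable zeta potential, appearance by SEM and release.

Specify your purification route too. Swapping heat extraction and guanidine for acid extraction can change sphere size, porosity, charge and loading even when gels and mass spectra match, possibly through altered folding. Your silk may be less sensitive, so use step 6 to judge any different route.

Agree the methods, limits and who pays for failures in writing before production. Require a certificate of analysis and advance notice of process changes, particularly to purification or to drying, which can alter solubility.

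Ask for a pilot lot, test the first three lots fully, then reduce to identity, solubility and a small sphere run. Freeze samples of every lot to settle disputes. If this is heading for patients, involve your quality team now, as you'll need GMP supply and dose-based impurity limits.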